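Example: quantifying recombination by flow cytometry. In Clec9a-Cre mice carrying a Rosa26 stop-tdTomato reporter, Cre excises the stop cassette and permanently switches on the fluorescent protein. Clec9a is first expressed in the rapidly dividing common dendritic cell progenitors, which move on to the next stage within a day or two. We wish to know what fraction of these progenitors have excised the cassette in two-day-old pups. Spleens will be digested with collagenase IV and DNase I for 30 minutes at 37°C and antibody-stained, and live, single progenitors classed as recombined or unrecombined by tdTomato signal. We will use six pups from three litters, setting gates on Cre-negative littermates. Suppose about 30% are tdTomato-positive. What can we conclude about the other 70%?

Let's draw the steps between Clec9a switching on and a red cell. Cre accumulates, the cassette is excised, and tdTomato is transcribed, translated and matured until it crosses our gate. Detection plausibly trails excision by several hours to a day, while division dilutes the protein. Our progenitors only occupy this stage for a day or two, so a large share could be recombined but still dark. Cre-negative littermates define background, but cannot reveal that delay.

Could handling lose the signal instead? Collagenase and DNase don't reach cytoplasmic tdTomato or genomic DNA in intact cells, and thirty warm minutes allow little new fluorescence. Surface antibodies leave the reporter alone, given proper compensation, and leaky cells fail our live gate. Digestion might trim gating markers, but is unlikely to rival the timing problem.

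So we can call the other 70% only tdTomato-negative. They probably mix recently recombined cells with unrecombined ones, and do not demonstrate a separate origin. The 30% is a lower bound on excision. To get the true fraction, we should sort the negatives and quantify excised versus intact alleles by digital PCR. Seeing them turn red in culture would be weaker evidence, because new excision can occur there.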